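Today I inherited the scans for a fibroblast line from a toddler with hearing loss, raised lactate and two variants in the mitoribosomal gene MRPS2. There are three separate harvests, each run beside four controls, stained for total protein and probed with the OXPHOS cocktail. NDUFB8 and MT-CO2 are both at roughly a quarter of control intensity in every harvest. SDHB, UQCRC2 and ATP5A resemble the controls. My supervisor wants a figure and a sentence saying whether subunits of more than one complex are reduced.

The question concerns protein abundance, so I need to decide whether these scans can answer it. With mitoribosomal variants, the cocktail can mislead when MT-CO2 looks normal. Complex IV may be deficient behind that band, and it takes COX4 and an activity assay to find out.

Here MT-CO2 is plainly down in every harvest. The concern is a false negative, and this result is positive. A reproducibly low band is enough to show reduced complex IV abundance, and a COX4 blot would not change that call. I can quantify what I have in the usual way.

First, I will open the raw scans and check that the control bands are unsaturated and the transfer is even.

Second, I will measure all five bands in each lane, subtract local background, and divide by that lane's total protein signal.

Third, I will divide each normalized value by the mean of the four controls on the same membrane, which lets me compare harvests run on different days.

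Fourth, I will plot the three patient values for each marker beside the individual controls, with a representative blot above. I will call a marker reduced if it lies below the control range in each harvest. SDHB is a useful comparison, because complex II is entirely nuclear-encoded and its preservation argues against a general shortage of mitochondria.

Last, I will write the legend, naming the subunit detected for each complex and stating the normalization and number of harvests.

Provided the densitometry agrees with what I can see, my sentence will be: "Patient fibroblasts show reduced NDUFB8 and MT-CO2 with preserved SDHB, indicating a combined reduction in complex I and IV subunits, consistent with a mitoribosomal defect." That answers the question, and I can send the figure this afternoon.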